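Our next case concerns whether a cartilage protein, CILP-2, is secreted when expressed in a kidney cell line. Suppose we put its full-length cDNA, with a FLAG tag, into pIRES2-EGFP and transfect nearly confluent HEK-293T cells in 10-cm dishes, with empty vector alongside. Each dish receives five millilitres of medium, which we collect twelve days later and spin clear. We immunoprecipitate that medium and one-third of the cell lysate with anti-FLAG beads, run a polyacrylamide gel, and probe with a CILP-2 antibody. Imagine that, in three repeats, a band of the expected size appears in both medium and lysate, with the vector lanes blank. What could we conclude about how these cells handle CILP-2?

Finding a protein in medium demonstrates secretion only if the cells have stayed intact, which is why the method normally uses healthy cultures conditioned for one to three days. Transfection toxicity alone would usually be modest over that time. Your cells, however, start nearly confluent and spend twelve days in just five millilitres. HEK-293T cells will exhaust and acidify that within a few days, so extensive death is likely well before collection.

Dying cells release their contents, including protein from the secretory compartments, and spinning won't remove what is soluble. You then concentrate all the medium against only a third of the lysate, so release of roughly a quarter of the protein could give equally strong bands, and much less would be visible. Blank vector lanes support the band's identity, but those cells have no tagged protein to leak. A strictly intracellular protein could give your result in all three repeats.

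You could conclude that these cells make CILP-2, but you couldn't tell whether they secrete it. Secretion is plausible for a matrix protein with a signal peptide, yet this experiment doesn't distinguish it from leakage.

I'd replace the medium the day after transfection and collect it 24 to 48 hours later, checking viability and LDH release. Blot matched fractions of medium and lysate, taken before immunoprecipitation, for tubulin or the cytosolic EGFP your vector already supplies. Strong enrichment of CILP-2 in the medium relative to those markers, reduced by a short brefeldin A treatment, would establish conventional secretion.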